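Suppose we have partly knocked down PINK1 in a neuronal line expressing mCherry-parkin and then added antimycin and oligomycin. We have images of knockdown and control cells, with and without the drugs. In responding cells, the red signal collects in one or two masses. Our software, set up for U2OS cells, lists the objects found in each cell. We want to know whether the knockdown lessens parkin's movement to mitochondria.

Recruited fluorescence is roughly N × a × I, where N is punctum number, a is mean punctum area and I is mean punctum brightness. Stimulation lifts N from zero, so counts distinguish the controls. Clustering then holds N near one or two, leaving partial inhibition to appear in a and I, which counting ignores.

We therefore measure N × a, the total punctum area per cell. Because I also depends on reporter expression, our second readout is I/C, where C is mean fluorescence in that cell's remaining cytoplasm. When N is zero, area is zero and I/C is undefined, so we also report how often that happens.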